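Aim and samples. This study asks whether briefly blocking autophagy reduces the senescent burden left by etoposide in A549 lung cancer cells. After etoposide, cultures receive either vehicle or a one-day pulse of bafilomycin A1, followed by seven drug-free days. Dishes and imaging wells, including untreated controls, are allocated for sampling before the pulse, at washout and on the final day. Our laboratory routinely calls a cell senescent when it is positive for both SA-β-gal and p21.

Primary outcome. We will replace the routine definition with one that does not require SA-β-gal. Bafilomycin can suppress this lysosomal stain for at least a week after removal, so double-positive cells could vanish while senescent cells remain. A cell will qualify if its area and p21 signal exceed the 95th percentiles of untreated cells and it incorporates no EdU over 24 hours.

DNA content. We will acquire at least 10,000 events from ethanol-fixed cells treated with propidium iodide and RNase, excluding doublets but retaining giant cells. Identical gates will be anchored on the untreated 2C peak. Cells above 4C will be reported as a fraction and as a number per dish, since slower diploid regrowth inflates the fraction. If polyploidy is scarce, imaging will decide the result.

Validation. The interference is known mainly from one colon cancer line, so we will record SA-β-gal separately and check its agreement with our score in the etoposide-only arm. Secreted IL-8 and VEGF per cell will be interpreted alongside cell death. An isolated loss of staining will not count as clearance.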